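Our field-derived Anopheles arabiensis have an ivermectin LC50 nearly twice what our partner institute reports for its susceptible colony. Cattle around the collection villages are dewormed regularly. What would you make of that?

I wouldn't call it resistance yet. A twofold difference is within what two laboratories can get from the same strain, and field-derived mosquitoes can differ from an old colony without any drug selection. The cattle make it worth following up, but are weak evidence alone.

The likeliest explanation is method, particularly the day mortality is scored, followed by blood source, drug preparation, mosquito age and temperature. Next comes ordinary strain variation, including body size and vigour. Third is cross-tolerance from insecticide selection, since the P450 enzymes raised in many pyrethroid-resistant populations may also help clear ivermectin. Selection through cattle is plausible because arabiensis feeds on them readily, but ask what the farmers use and how often. Albendazole or levamisole wouldn't be expected to select for this, whereas frequent ivermectin or related drugs could.

The quickest test is to get your partner's eggs and run both strains side by side, reared at the same density and fed the same blood and dilutions. Use females aged three to five days, six concentrations plus vehicle, about 40 engorged per concentration and three cohorts. Estimate the LC50 ratio with its confidence interval, measure wing lengths, and confirm species by PCR. Use F1 or F2 field material if possible, since tolerance can fade in colony. If you can't exchange eggs, share a drug stock and protocol, and reanalyse both datasets at the same endpoint.

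If the gap disappears, you have a useful susceptible baseline. If it holds, compare villages with heavy and little ivermectin use, and add pyrethroid bioassays and a PBO pre-exposure arm with its own control. A larger PBO effect in the field strain would suggest metabolism, while tolerance that tracks cattle treatment independently of pyrethroid resistance would support your suspicion.

Keep an eye on survivors at the top concentrations, and freeze them for later genetics, because a resistant minority can appear there before the LC50 moves much.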